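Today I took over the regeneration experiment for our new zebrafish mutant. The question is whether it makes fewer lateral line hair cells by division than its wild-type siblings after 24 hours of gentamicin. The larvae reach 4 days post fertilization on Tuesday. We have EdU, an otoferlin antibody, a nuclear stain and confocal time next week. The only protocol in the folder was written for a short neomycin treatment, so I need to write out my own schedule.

I will give EdU together with the gentamicin, then chase in plain medium. Labeling during recovery works for an hour-long treatment because the proliferative peak, roughly 12 to 21 hours after injury, is still to come. Here that peak probably falls inside the exposure. Precursors that finish S phase before the rinse would produce unlabeled hair cells, while controls would gain label through growth. A severalfold difference could vanish.

1. On Tuesday, I will fix a few larvae of each genotype for starting counts, since neuromasts tend to regrow to their original size.
2. I will put the treatment groups in 200 µM gentamicin plus 500 µM EdU for 24 hours. Control siblings get only the EdU.
3. On Wednesday, I will wash out both compounds and fix some of every group to count surviving hair cells.
4. The others go into plain medium. I will fix a subset on Thursday and the main batch on Friday, after 48 hours.
5. I will stain for EdU, otoferlin and nuclei, and stain some larvae for cleaved caspase-3.
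6. I will count double-positive cells through stacks of the same neuromasts in every fish and average per larva. Around four per neuromast would be unsurprising in controls.
7. I will calculate regeneration separately as hair cells after recovery minus that group's washout mean.

Before comparing genotypes, I need treated wild types to show more labeling than untreated ones. If hair cells return without that increase, the labeling window is my first suspect. A mutant deficit that widens from Thursday to Friday could mean that new cells are dying, which the caspase stain will help me judge.

The case against late labeling is thin, and it does not show that division ends at washout. With spare wild types, I can compare pulses during exposure, afterward and across both. I will need that pilot anyway if we change the drug, dose or duration.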